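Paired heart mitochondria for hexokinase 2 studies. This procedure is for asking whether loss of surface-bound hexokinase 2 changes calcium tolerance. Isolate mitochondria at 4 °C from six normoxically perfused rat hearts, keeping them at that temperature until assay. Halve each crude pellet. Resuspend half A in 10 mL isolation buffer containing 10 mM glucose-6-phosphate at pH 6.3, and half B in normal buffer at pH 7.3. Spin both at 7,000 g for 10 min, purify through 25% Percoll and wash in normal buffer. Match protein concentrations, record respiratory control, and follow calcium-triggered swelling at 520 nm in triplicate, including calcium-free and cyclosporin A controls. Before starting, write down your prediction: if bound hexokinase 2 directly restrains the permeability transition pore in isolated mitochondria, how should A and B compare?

The comparison first depends on whether a brief, cold wash removes enough hexokinase 2. Cold could slow release, but 10 mM glucose-6-phosphate is far above the concentration needed to occupy its regulatory site, and mild acidity favours detachment from heart mitochondria. Exposure continues during the spin, while the large volume and discarded supernatant limit rebinding. Most of the enzyme would have to stay attached to erase the contrast, and substantial, if incomplete, depletion is more likely. Percoll and normal washes lack that release stimulus, so B should retain much more. A hexokinase 2 blot of the final fractions, normalised to VDAC, will give you the size of the difference.

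The treatment buffer also does other things. Protons inhibit the pore, so acid carried into the assay could mask sensitisation. However, that inhibition is reversible, and the Percoll step and wash restore normal pH. Glucose-6-phosphate and its counterions add roughly 20 to 30 mOsm, and a sodium salt could promote matrix calcium efflux. The osmotic change is modest and reversible, and exchange is slow at 4 °C, so neither should leave much lasting difference.

Finally, residual Percoll can scatter light and interfere with protein measurement, altering the apparent swelling or calcium dose per milligram. It would have to persist unequally to bias the comparison, which is unlikely after identical washing. Your respiratory control and calcium-free traces should reveal appreciable handling damage.

If bound hexokinase 2 directly restrains the pore, A should tolerate less calcium than B. At a submaximal calcium load, its absorbance at 520 nm should fall earlier or faster, although the final amplitudes may match. Cyclosporin A should delay or suppress swelling in both, and calcium-free traces should stay nearly flat. Matching responses despite confirmed depletion would argue against direct restraint by the removed enzyme under these conditions.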